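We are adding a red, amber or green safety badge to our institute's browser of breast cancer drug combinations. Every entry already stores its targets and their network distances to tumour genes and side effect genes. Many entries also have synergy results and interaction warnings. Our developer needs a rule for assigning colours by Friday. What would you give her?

Leave those distances out of the rule. Synergistic, unflagged combinations tend to be closer to both gene categories than antagonistic, flagged ones, so promising entries would turn red.

Have her propagate each entry's pooled targets by random walk with restart at 0.5, discard the seeds, and retain genes above the ranked probabilities' elbow. Positive-tailed preranked enrichment then distinguishes tumour and toxicity signals better. Base provisional colours on general toxicity and liver injury enrichment, checked against held-out labelled entries. Show cardiotoxicity and neurotoxicity as unassessed, because even their enrichment can run backwards.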